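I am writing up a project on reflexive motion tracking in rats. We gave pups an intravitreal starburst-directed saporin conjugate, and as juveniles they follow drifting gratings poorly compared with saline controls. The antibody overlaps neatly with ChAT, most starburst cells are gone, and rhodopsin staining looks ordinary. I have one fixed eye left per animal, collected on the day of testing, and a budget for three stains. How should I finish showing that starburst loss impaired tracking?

Your most valuable remaining stain is calbindin, because it reveals rat horizontal cells. A starburst immunotoxin can remove most of that population without obviously changing photoreceptors. Overlap with ChAT establishes binding after fixation, but says little about which developing cells internalize the conjugate and die. Whether this happens in your rats is unknown, so measure it.

1. Prepare vertical sections at equivalent eccentricities, and check the labeling patterns in saline eyes.
2. Use ChAT, calbindin and Brn3a, adding DAPI to measure thickness.
3. Score each class separately per millimeter. Horizontal cells occupy the outer margin of the inner nuclear layer, and must not be pooled with calbindin-positive amacrine cells.
4. Compute 1 − (treated density / saline density), with rats as replicates, and compare each loss with the starburst loss. A nonsignificant reduction may still be substantial.
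5. Reserve sections to verify unexpected depletion with an independent marker, since weaker expression can resemble death.

If a second class is badly affected, write that the treatment impaired tracking. Assigning the deficit to starbursts would then take a separate, more selective manipulation.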